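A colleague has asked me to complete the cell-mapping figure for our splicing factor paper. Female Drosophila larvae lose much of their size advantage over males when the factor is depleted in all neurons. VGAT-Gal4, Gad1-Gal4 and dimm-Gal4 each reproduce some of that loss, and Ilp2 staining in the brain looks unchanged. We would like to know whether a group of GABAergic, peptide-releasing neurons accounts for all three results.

The commonly used VGAT-Gal4 is active in larval insulin-producing cells (IPCs), and Gad1-Gal4 is not. Their wider patterns differ too, with neither confined to GABA-positive neurons. Since dimm-Gal4 also includes IPCs, two of my three results could come from these growth regulators and the third from unrelated cells. There may be no shared population to find.

I am tempted to dismiss IPCs because their Ilp2 looks unchanged, but they apparently can influence size without acting through insulin-like peptides. I have to test them genetically, and neither pan-neuronal Gal80 nor tsh-Gal80 would single them out within the brain.

Panel A will show each driver's reporter against Ilp2 and GABA staining, including the stage when knockdown females start falling behind.

Panel B will place Ilp2-Gal4 knockdown next to the three broad drivers, with masses split by sex. Smaller females would support an IPC role. The legend must mention that driver's faint nerve cord activity.

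Panel C carries the argument. I will introduce Ilp2-LexA and LexAop-Gal80 into both the VGAT-Gal4 and dimm-Gal4 knockdowns, switching RNAi off in IPCs. Each genotype, with or without the switch, needs its matched control. Fully restored female mass implicates IPCs, intermediate mass suggests more than one site, and an unchanged deficit places the effect elsewhere.

Panel D will show whether the splicing factor returns in IPCs. Protection may fall short in around a fifth of animals and produce intermediate masses by itself. I am also borrowing a subtraction demonstrated with Ilp2-Gal4 for just one gene, so I cannot assume it transfers.

If Ilp2-Gal4 and Gad1-Gal4 each act partially, panel E will compare their combination with pan-neuronal depletion. Closing the gap would favour additive contributions.

The caption will name drivers only. Even with IPCs excluded, assigning a transmitter requires an intersection confirmed by GABA staining.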